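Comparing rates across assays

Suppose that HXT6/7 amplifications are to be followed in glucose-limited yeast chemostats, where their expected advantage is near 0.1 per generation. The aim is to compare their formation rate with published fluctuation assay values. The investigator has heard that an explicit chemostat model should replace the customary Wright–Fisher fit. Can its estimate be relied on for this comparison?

On simulated sweeps of this strength, Wright–Fisher overshoots the rate three- to fivefold, enough to suggest a false disagreement between assays. The chemostat model eliminates that error, and its intervals cover the truth. For living cultures, its estimate is only as good as its assumptions until the rate is measured directly.

Model glucose balance, Monod growth, and random division, washout and mutation, including competing beneficial lineages, and fit by simulation-based inference. Compare that rate with the published values, and measure amplification directly in your strain before attributing any gap to glucose limitation.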